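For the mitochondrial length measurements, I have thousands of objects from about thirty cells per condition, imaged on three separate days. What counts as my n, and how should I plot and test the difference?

Your n is three, assuming each day was an independently plated and treated experiment. Mitochondria within a cell, and cells within a dish, aren't independent, so counting them as replicates gives misleadingly small p values.

Reduce each cell to one number, such as median length, then average those values for each condition on each day. Show this as a SuperPlot, with cells as small, faint points coloured by day and the three day means as large symbols, joined across conditions.

For two conditions, use a paired t test on the day means, taking logs first if the effect looks proportional. For more, use ANOVA with day as a block and Dunnett's comparisons against the control. Report the effect size and confidence interval, with both cell and experiment counts in the legend. A mixed model is useful if cell numbers are very uneven, but it must let the treatment effect vary by day. Avoid a Wilcoxon test, which cannot reach significance with three pairs.

Check a few segmentation masks too, because small fragments can dominate the median even when most mitochondrial mass lies in one network. If so, length-weighted mean length is a better summary for each cell.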